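When a shortened protein no longer captures its 14-3-3 partner in cells, the natural assumption is that the missing residue was essential for contact. However, deleting the residue after the site's phosphoserine also impairs phosphorylation, which binding needs. Supply the phosphate synthetically, and the shortened peptide binds only moderately more weakly.

Bacterial geneticists meet a related difficulty. Changing a kinase's tail tyrosines to phenylalanine prevents their phosphorylation, but probably also destroys a contact between subunits. Polysaccharide output can then fall, although simply inactivating the kinase raises it. In each example, two functions rest on the part removed.

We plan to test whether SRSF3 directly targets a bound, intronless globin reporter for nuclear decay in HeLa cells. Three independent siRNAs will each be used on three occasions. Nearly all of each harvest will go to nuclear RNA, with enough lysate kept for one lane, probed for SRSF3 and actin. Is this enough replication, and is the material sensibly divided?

Every replicate here repeats the same removal of an entire protein. If something else depends on that protein, it will be lost each time, and repetition will only make the combined effect more precise. SRSF3 corresponds to the altered residue, targeting to the function under test, and the decay apparatus to the overlooked phosphate or subunit contact. Nine concordant samples could thus overstate direct targeting.

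The extra loss here involves separate proteins, so it can be seen on a blot. SRSF3 knockdown in HeLa lowers RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT, and this could explain much or all of a reporter's rise. Keep the replicates, but reserve enough lysate from each to probe these three and RRP40 beside a dilution series of control lysate. Set aside nuclear RNA for a known NEXT substrate. Wherever partners are reduced or unmeasured, describe the effect on turnover as direct or indirect, even if all three siRNAs agree.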